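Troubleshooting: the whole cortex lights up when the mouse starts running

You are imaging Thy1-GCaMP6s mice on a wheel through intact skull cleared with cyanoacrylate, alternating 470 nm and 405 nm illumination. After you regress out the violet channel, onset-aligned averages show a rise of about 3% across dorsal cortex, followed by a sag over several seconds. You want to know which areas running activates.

Check GFP-only mice before calling any area active. Through cleared skull, changing blood absorption can produce this rise and sag without a calcium indicator, and 405 nm regression may leave both because the wavelengths are absorbed differently. Match the controls for surgery, expression pattern, optics and running speed, and process them identically. Subtract their onset average region by region, accepting only responses that clearly exceed it. Replacing skull with glass largely removes the fast artifact, but the sag remains. Evidence is limited, so trust your correction only if it flattens your GFP traces.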